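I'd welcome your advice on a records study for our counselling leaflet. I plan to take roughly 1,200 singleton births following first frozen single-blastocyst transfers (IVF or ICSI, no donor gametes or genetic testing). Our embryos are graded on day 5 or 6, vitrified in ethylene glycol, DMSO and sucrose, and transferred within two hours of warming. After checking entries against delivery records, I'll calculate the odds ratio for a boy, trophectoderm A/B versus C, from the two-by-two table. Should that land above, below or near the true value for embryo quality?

Let's start with what could travel with both grade and sex, since we haven't randomised. Suppose ICSI lowers the proportion of boys by roughly four percentage points and is twenty points commoner in grade C. Multiplying gives us 0.8 points, or about 3% on the odds ratio. For day 5 versus day 6, a three-point sex difference and a forty-point imbalance give about 5%, although developmental speed is partly quality itself. Age and body mass index barely predict sex, so they contribute less.

Now we set that beside sampling error. With perhaps 900 A/B births and 300 C births, our 95% interval runs from about 0.77 to 1.3 times the estimate. To manufacture an odds ratio of 1.5, we would need a ten-point gap in boys, around five times those two biases combined.

We are also counting only embryos that survived to birth. That could matter for a claim about all embryos, but births are the right population for this leaflet.

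So we should land near the true value for trophectoderm grade as your clinic records it, with adjustment changing little. We can use the two-by-two result, giving the percentage of boys in each group with confidence intervals and describing it as an association among singleton births.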